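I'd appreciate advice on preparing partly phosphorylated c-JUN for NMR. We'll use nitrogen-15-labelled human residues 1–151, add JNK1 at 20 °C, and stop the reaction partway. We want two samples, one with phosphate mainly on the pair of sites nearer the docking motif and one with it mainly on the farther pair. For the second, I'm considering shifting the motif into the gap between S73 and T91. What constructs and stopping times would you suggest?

Wild type should provide your first sample, because S63 and S73 fill ahead of T91 and T93. For the second, I would leave the motif where it is. Your proposed shift would strongly suppress the serines by putting them upstream, but the threonines would remain slow despite being closer. Among downstream sites in this fragment, the order is set mostly by local sequence.

The relative weight of sequence and position hasn't come out the same in every laboratory, so run this pilot before committing much labelled protein.

1. Design a construct in which the segment containing S63 and S73 changes places with the one containing T91 and T93. Include the residues on either side of every acceptor, and keep both segments C-terminal to the motif. Substituting only the acceptors produces a mixed order, which would spoil a defined state.
2. Purify it alongside wild type and assign its resonances, since peaks may shift near the new junctions.
3. Start both reactions with the same protein, kinase and ATP concentrations, and collect spectra repeatedly at 20 °C.
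4. Calculate each site's occupancy as its phosphorylated signal divided by the sum of its phosphorylated and unmodified signals, correcting for differences in peak response.
5. Find the interval when the leading pair is mostly modified and the trailing pair is still mostly free. Determine it separately for each construct, because S63 slows a little in the distant position.
6. Stop the preparative reaction in that interval with EDTA in excess over magnesium, remove the kinase, and confirm the occupancies. Expect an enriched state with some heterogeneity.

Bear in mind that the second sample will carry phosphoserines in a rearranged chain, so it won't represent native phosphorylated T91 and T93.

Should the nearer pair lead in both proteins, work on spacing instead. Should the pairs run close together, explore both spacing and segment arrangement. If the serines keep their lead from the far position, as I expect, scale up the exchanged construct for your second sample.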